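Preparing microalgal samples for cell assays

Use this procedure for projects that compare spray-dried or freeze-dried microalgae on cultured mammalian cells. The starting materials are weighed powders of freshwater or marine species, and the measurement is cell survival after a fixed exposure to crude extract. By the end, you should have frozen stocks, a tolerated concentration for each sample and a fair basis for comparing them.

Always wash the biomass before disrupting it. Simply grinding and diluting leaves growth-medium residues in the extract, and washable material can account for much of the apparent toxicity. Removing it may double the usable dose or raise it by up to about three orders of magnitude, so large differences between powders can disappear.

1. Make a 10% w/v suspension in isotonic culture medium with gentle mixing. Whole cells retain their contents while residues dissolve.
2. Pellet at the lowest workable speed and set the liquid aside. This is the decisive separation, because centrifuging or filtering a lysate cannot remove dissolved residues.
3. Wash once more in fresh medium to reduce carryover. Do both washes even when osmolality is normal, since damage can occur without bulk osmotic stress.
4. Bring back to the initial volume and bead-homogenise at 4°C. Inspect microscopically, because unbroken cells give a weak extract.
5. Spin at 200 × g for 10 minutes and store aliquots at −70°C. This keeps pigments suspended, whereas harder spins or filters may take out lipophilic material.
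6. Test washed and unwashed preparations together, tenfold from 1% to 0.0001%, then narrow the steps. Use the full planned exposure, as tolerance can fall with time. Keep doses comparable by calculating % w/v as 100 × starting powder in grams ÷ homogenate in millilitres ÷ dilution factor.
7. Dose cells with the retained washes at the same powder equivalents. Toxicity there, with improved extract tolerance, shows that harmful material was removable. A toxic final wash calls for another round.
8. Measure protein and pigment in washes and extracts, since leakage from damaged algae can mimic successful cleaning.
9. Select a dose around half the washed limit to leave a margin, and verify viability.

The harmful material has not been identified and may include algal compounds as well as salts. Projects on secreted compounds, readily soluble compounds or whole foods should therefore assay both fractions.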